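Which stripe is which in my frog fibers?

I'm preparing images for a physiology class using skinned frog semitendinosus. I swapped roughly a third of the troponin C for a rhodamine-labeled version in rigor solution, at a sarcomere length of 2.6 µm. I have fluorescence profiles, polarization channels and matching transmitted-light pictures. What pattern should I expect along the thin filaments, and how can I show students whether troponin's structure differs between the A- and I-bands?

Expect a brighter I-band, and identify it independently in your transmitted-light pictures. Troponin is evenly spaced, but subunits introduced in rigor tend to incorporate best outside overlap, probably because those sites are easier to reach. Myosin's regulatory light chain similarly favors the exposed region near the thick-filament center. Presenting brightness as a structural difference would therefore mislead your class.

Subtract your thin-filament length from 1.3 µm to find where overlap began relative to the M-line. It extended to the A-band edge. Fit total intensity with separate overlap and I-band densities, ρ, blurred by your measured point spread function (PSF). Start with 10% nonspecific binding. Compare against uniform labeling, because this expectation comes from rabbit muscle and results vary among labs.

For structure, use all four excitation and emission combinations to calculate P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's tilt from the filament axis. Fit each band using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution. In relaxed fibers, P2 should be flat even where brightness changes.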